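A rat that ignores every filament pressed against its chin might hastily be called numb. But filament sets for paws often stop at 15 g, and a feeding rat's chin may need 16–32 g before the animal withdraws. Stronger filaments reveal the response. A range established on one target can end before another begins to react.

**Worked case**

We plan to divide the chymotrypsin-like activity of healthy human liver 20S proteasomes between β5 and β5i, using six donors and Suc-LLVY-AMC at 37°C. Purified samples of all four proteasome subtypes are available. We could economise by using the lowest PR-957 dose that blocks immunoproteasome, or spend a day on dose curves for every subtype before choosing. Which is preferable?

The first option lets one responder set the test strength for all, so a difference of degree can be read as a difference of kind. Immunoproteasome is the paw, the inhibitor dose is the filament, and the liver's intermediate proteasomes may include a chin. Whatever stays active is attributed to β5, so β5i would be underestimated. The inhibitor also has a ceiling to respect, since too much blocks β5 itself.

Take the second option. The β1–β2–β5i intermediate requires more PR-957 than either β1i–β2–β5i or immunoproteasome, although the evidence is limited to engineered cells. Run curves from 10 nM to 10 µM with equal enzyme concentrations and pre-incubation times. A condition worth examining is 1 µM for 30 minutes at 37°C, but let the curves decide. Select the dose that fully blocks β1–β2–β5i and spares standard proteasome or, failing that, the dose where those two curves lie furthest apart.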